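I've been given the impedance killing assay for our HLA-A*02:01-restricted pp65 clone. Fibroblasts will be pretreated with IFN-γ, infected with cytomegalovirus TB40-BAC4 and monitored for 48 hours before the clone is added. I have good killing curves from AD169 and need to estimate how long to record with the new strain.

The 48-hour wait stands out, because by then my clone may see nothing, however long I record. AD169's pp65 excess probably masks sensitivity to US11. TB40-BAC4 supplies less pp65 and keeps US11, so recognition can disappear despite IFN-γ and the missing US2, US3 and US6. I won't rescale the old curves. Reports are mixed, and engineered cells in continuous co-culture can respond, so I'll first vary timing, dose and effectors separately with one stock. Uninfected, peptide-loaded and AD169 targets will run alongside, and every condition gets wells without T cells.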